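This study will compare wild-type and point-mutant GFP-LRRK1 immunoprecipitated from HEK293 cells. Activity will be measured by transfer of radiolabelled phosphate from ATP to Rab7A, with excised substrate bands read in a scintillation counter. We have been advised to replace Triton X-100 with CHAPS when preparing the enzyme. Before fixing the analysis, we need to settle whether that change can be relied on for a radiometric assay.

It can, because the benefit lies in the enzyme preparation, whichever instrument detects the product. CHAPS recovers a similar quantity of GFP-LRRK1 to 1% Triton, with higher activity. That activity is closer to recombinant LRRK1's but may not equal it, so a recombinant benchmark will be included.

All samples will be lysed in 0.3% (w/v) CHAPS, and Triton will be absent from washes and reactions. Using reactions in their linear range, we will subtract kinase-inactive counts, normalize to Rab7A loading and recovered LRRK1, and report each mutant relative to wild type.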